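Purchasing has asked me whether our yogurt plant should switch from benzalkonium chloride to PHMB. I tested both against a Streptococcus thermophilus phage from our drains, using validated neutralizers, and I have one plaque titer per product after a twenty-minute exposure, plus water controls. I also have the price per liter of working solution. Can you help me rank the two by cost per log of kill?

Hold the ranking, because PHMB could win unfairly. It can bundle surviving phages so that a hundred register as one, whatever your neutralizer validation showed.

Retest both products in triplicate at 0, 2, 10, 20 and 30 minutes, converting each serial dilution into its own titer. Look for dilutions that disagree and titers that recover by more than your controls fluctuate. If either recurs, suspect clumping and assign that product no cost per log.

This warning rests on few observations, and steady counts cannot exclude bundles. Before switching, look for broken particles by electron microscopy.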